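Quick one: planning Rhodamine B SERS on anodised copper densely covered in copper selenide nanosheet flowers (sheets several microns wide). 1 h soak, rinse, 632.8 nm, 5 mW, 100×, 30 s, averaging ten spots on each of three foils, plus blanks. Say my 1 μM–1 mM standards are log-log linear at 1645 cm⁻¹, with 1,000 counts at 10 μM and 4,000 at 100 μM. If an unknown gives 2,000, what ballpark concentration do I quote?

Your dye first has to move from solution onto the selenide, and much of it stays in the bath or leaves with the rinse. You therefore measure only the retained fraction. The standards suffer the same losses, though, and their steady rise through 1 mM shows that the surface isn't saturated near your unknown. This would matter if the unknown had a very different pH or contained competing adsorbates, but nothing you describe suggests that.

Next, the retained dye has to sit under the laser. Your spot is roughly a micron across, smaller than a sheet, so edges, faces and gaps will give different counts. Dense coverage and thirty spots over three foils should average out much of that. A 20% error in the mean would shift the concentration by roughly a third, whereas mistaking 10 or 100 μM for your unknown would take a twofold error. Variation that large would probably have spoiled your calibration line.

Finally, the dye could bleach or degrade during 30 s at 5 mW. However, 632.8 nm lies well beyond its main absorption, and any similar fractional loss under identical exposure is already included in the standards.

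Your signal rises fourfold per decade, so the log-log slope is about 0.60. Taking the counts as background-corrected, 2,000 is the geometric midpoint of 1,000 and 4,000, which gives 10 × √10, or 32 μM. Quote about 30 μM.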